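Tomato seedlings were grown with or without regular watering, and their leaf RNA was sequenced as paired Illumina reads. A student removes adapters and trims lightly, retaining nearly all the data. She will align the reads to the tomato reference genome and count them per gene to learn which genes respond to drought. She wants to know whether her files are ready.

1. When can light trimming cause serious gene loss?

It can roughly halve recovery of conserved genes during de novo assembly with SOAPdenovo-Trans at k = 25, probably because residual errors or adapters disturb the assembly graph.

2. Does that risk apply here?

It does not. She is counting reads against an existing genome, so no assembly graph is built.

3. How should she proceed?

She should align and count her lightly trimmed reads as planned. Stricter filtering would discard mappable reads, and error correction would add little.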